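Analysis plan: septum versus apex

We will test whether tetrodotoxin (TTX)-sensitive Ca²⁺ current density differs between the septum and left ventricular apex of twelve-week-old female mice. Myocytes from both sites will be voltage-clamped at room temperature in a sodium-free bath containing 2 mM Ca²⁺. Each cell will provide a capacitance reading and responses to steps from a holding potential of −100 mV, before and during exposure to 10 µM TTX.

Only cells dialysed with impermeant N-methyl-D-glucamine (NMDG⁺) will enter the comparison. Pipettes will contain 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA (pH 7.3, HCl). Conventional Cs⁺ or K⁺ fillings are excluded because these ions leave through Na⁺ channels. Being TTX-sensitive, their efflux survives subtraction and can conceal the apical Ca²⁺ current completely.

We will compare full current–voltage curves of (control − TTX)/capacitance. Because evidence for this approach is limited, we will screen individual cells for outward difference currents, which suggest incomplete dialysis or drift.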